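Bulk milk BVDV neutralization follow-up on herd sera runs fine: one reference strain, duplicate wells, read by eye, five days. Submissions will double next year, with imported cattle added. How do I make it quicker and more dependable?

I'd screen the sera by antibody ELISA and reserve neutralization for doubtful results and cases needing a titer or typing. That should save more work than shortening the assay. Compare the two on 100 to 200 stored sera first, including weak positives.

For dependability, add a BVDV-2 reference strain alongside your current one, assuming that's BVDV-1, because a single strain can underestimate titers in imported cattle. Get their vaccination histories, and test every import by RT-PCR or antigen ELISA too, since persistently infected animals are usually antibody negative.

Use single-use virus aliquots and banked cells within a fixed passage range, and check that your calf serum is free of both BVDV and its antibodies. On every run, include a back titration, accepting about 30 to 300 TCID50 per well, and chart a weak positive serum, which should stay within one twofold dilution of its usual titer.

If reading is the bottleneck, fix and stain the plates with crystal violet and scan them, which gives a quick, permanent record with cytopathic strains. Immunoperoxidase staining at three to four days is better if turnaround matters most or you add a noncytopathic strain, though it takes more bench time. Run either beside your present method on about 50 sera before switching.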